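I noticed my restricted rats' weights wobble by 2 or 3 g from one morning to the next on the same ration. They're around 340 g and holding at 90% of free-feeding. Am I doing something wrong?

No, that's normal. A swing of 2 or 3 g is less than 1% of a 340 g rat, and a recent drink, a full bladder or a few fecal pellets will account for it. If they're holding at 90%, your ration is right.

Weigh at the same time each morning, before testing and feeding, and judge each rat by its average over about a week. Resist adjusting the food after every reading, since that creates swings of its own. If the average drifts more than about 5 g from target, change the daily ration by 1 g or so and give it several days to work. Count any pellets earned in sessions as part of the total, and if the rats are still growing, raise the targets periodically in line with your protocol.

What would deserve attention is a steady fall over several days, a sudden loss of 10 g or more, leftover food, or a hunched or scruffy animal. In that case check the water supply first, since thirsty rats stop eating, and involve the vet if the rat looks unwell or nears your protocol's weight limit. Otherwise, carry on as you are.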